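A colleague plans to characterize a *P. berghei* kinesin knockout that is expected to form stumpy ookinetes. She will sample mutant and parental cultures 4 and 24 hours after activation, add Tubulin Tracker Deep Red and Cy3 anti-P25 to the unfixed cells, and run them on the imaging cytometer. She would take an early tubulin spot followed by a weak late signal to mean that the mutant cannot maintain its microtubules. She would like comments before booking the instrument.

The 4-hour arm is sound, but the proposed sign of a defect is also what healthy parasites give. Females and zygotes show a discrete spot, whereas intact mature ookinetes barely label because their membrane restricts the dye. The late samples need a short permeabilization with lysophosphatidylcholine (LysoPC).

She should work in PBS supplemented with 2 mM HEPES, 2 mM glucose, 0.4 mM sodium bicarbonate and 0.01% BSA. After breaking up clumps through a 26-gauge needle, she should treat both lines side by side with 250 µg/mL L-α-lysophosphatidylcholine for 2 minutes, wash, and stain with 1:2000 tracker and the antibody for 45 minutes at room temperature, all in that buffer. The cells then go into calcium- and magnesium-free Dulbecco's PBS and through a 40 µm filter.

Laboratories report differing results here, so her first session should include an untreated portion of the parental 24-hour culture. Labeling in that portion would make LysoPC unnecessary. Should neither portion label, the 4-hour sample will tell her whether the dye works. Once that is established, changing the LysoPC concentration or timing is the first thing to try for poor labeling, with attention to cell shape.

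Her gate should depend on P25 and ignore the tubulin channel. Shape classes come afterward and must include stumpy and round cells, or she will discard the phenotype she is looking for. Treatment lets only some cells label, so she should give the labeled fraction for each line and remember that a dark mutant may just contain no dye. The comparison between time points should rest on signal pattern, since intensity is confounded by access. Any motility assay needs a separate aliquot, as treated cells cannot be assumed viable.

She should book the instrument with these changes and confirm any apparent defect by fixed-cell immunofluorescence or electron microscopy before attributing it to the kinesin.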